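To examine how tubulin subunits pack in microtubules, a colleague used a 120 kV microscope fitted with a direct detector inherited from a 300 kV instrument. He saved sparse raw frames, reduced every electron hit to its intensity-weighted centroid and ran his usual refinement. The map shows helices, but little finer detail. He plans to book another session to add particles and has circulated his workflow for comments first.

He should recount the frames he already has. With this detector and voltage, roughly a quarter of events may span five or more pixels. Their faint outskirts, probably caused by backscattering, pull the centroid away from where the electron entered. Although a centroid sounds more precise, the brightest pixel locates these events clearly better.

The best option is to retain their footprints. After gain correction and thresholding, he should group connected pixels and count the pixels, N, in each event. Below five, he should keep the sub-pixel centroid. At five or above, he should add 1/N to every member pixel. Each electron still contributes one count, but poorly located ones add less high-frequency noise.

The evidence covers only one detector model. He can check the cutoff by reconstructing each event size separately, with equal counts and identical particles and alignments, and seeing where half-map correlation falls sharply.

He should then repeat processing from motion correction, since much of the benefit can come through better alignment. A few tenths of an ångström is a reasonable hope, though chromatic aberration may still limit him.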